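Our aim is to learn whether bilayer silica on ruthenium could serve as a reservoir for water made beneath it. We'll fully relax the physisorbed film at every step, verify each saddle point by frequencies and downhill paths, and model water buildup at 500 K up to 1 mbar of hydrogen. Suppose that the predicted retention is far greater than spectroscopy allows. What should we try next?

A false saddle point would be most people's first suspect, but your verification covers that. Consider instead what optimization permits a weakly held sheet to do. It can reposition itself as a whole for each state, although the real sheet may be restrained by its surroundings. Such freedom needn't lower barriers, because it can benefit a minimum more than a saddle.

In this system, water escapes many orders of magnitude more slowly through a freely sliding film than through a laterally pinned one. Pinning also raises the barrier to making water from OH + H by about 0.7 eV, apparently through a change in ring alignment. Both differences favor buildup in your relaxed model, so the reservoir might be a product of that choice.

Next, rerun the pathway from the optimized starting structure with every film atom fixed in x and y. Don't freeze z, since the sheet needs to lift. Keep the relaxed results as the other limit, and include hydrogen entry and water escape through each layer in both. Solve two kinetic models across your pressure range, estimating water coverage as formation rate per site divided by the escape constant. Absolute rates are uncertain, so a better match alone won't establish the true registry. Predict trapping where both models show it, and report a coverage range elsewhere.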